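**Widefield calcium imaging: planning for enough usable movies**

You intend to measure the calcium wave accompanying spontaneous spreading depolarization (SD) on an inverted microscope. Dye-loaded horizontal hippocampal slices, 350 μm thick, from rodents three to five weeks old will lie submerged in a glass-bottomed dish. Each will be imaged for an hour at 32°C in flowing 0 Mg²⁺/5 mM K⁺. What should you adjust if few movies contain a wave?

**First action:** Put C57BL/6 mouse slices on a raised support with solution flowing along both surfaces, at 5–7 mL/min. Check that your objective can focus at the new height.

**Reason:** Adding dye or increasing camera gain cannot reveal a wave that never starts. A mouse slice lying on glass is perfused from above only and has roughly a one-in-five chance of SD within the hour. Dual flow makes that roughly four in five. Improved oxygen delivery might be why, but that is conjecture. Changing the chamber will not rescue slices from young male Sprague–Dawley rats, which under dual flow mostly have seizure-like events and rarely, if at all, SD.

**Verification:** Record the DC potential in CA3 alongside the images. A negative shift of a few millivolts that fades slowly marks SD, while burst trains with little shift are seizure-like. If mouse slices still show no SD, inspect the flow, tissue health and amplifier coupling.

**Routine practice:** Once SD is confirmed, stay with mice and dual flow, and acquire throughout the hour to catch what is usually a lone wave.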